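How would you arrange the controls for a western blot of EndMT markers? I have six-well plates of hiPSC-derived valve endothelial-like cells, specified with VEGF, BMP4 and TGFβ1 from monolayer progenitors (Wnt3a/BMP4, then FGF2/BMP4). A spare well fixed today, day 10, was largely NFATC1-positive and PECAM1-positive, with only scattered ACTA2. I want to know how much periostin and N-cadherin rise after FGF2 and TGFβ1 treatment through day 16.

I would derive fresh cells for both arms. Your cocktail can leave cells that pass today's stain but slide toward mesenchyme untreated, raising both proteins in the control lane and understating the response.

From day 4, grow the progenitors in E6 plus 100 ng/mL VEGF, omitting BMP4 and TGFβ1. VEGF suffices for specification, and controls should receive the undiminished dose until lysis.

Labs disagree on stability and how long it lasts, so load day-10 lysate beside both day-16 samples. Trust the control only if PECAM1 holds and neither mesenchymal protein climbs markedly.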